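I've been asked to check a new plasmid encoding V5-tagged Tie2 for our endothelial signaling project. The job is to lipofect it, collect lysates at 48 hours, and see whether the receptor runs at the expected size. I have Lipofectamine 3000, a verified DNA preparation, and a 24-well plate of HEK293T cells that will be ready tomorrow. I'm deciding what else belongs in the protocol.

In primary endothelial or smooth muscle cells, plasmid sensing through cGAS–STING and TBK1/IKKε appears to suppress expression, and I would use little DNA and a day of MRT67307. Here, though, only the protein is endothelial. The hosts are HEK293T cells, which lack effective cGAS–STING signaling and express plasmids readily, so that inhibitor has no job to do. I'll follow the manufacturer's usual protocol with 500 ng DNA per well, include an empty-vector well, and blot for V5 at 48 hours.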